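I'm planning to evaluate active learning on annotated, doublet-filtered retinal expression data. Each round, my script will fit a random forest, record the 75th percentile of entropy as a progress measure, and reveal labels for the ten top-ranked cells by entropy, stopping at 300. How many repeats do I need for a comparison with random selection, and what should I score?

A mid-ranking percentile in a selection loop is worth tracing. If it decides which examples get labeled, the learner sees only a thin layer of moderately difficult cases. That does worse than random selection, probably because it misses both the hardest cells and the population's breadth, and extra repeats wouldn't rescue it.

Your percentile only goes into a log. The labels go to the most uncertain cells in data already cleared of doublets, which is just where entropy selection works well.

Go ahead unchanged. Run about ten train-test splits, giving both methods the same starting cells and 300 labels, and compare held-out balanced accuracy within each split.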